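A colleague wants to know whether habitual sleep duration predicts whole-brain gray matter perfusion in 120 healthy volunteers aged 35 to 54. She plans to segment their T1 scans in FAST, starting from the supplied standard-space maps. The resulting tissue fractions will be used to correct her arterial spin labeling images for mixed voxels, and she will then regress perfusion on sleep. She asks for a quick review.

The perfusion correction depends on the tissue maps, and starting FAST from MNI priors makes them less faithful to manual labels than using none. Averaging those outputs into cohort priors would leave some error behind.

She should first segment without priors, then warp the partial volume maps to separate templates for ages 35–44 and 45–54 and average them. Resegmenting each volunteer with the matching registered averages (`-A`, `-a`), held active through final classification (`-P`), improves gray matter overlap further. She should make this change before calculating perfusion.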